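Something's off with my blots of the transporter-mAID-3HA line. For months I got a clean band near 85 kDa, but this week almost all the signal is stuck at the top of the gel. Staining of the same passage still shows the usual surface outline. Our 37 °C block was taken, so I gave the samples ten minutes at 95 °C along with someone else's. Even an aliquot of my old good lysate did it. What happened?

The 95 °C step almost certainly aggregated your transporter. Multipass membrane proteins often clump when boiled, even in SDS, and then barely enter the gel. Your old lysate doing the same thing, together with the normal staining, points to sample preparation and says the line is fine.

For the next gel:

1. Start from lysate that has never been boiled, since the aggregation is largely irreversible.
2. Add sample buffer to a final 2% SDS with 50 to 100 mM fresh DTT, and incubate at 37 °C for your usual time, or about 30 minutes. If the block is taken, use a water bath or incubator. Half an hour at room temperature usually works too.
3. Split one sample and run the gently warmed half beside a boiled half. Getting the 85 kDa band back only in the unboiled lane settles it.

If the unboiled lane also sticks, remake the sample buffer and reducing agent, then try fresh lysate on a new gel. Unboiled samples can be stringy with DNA, which brief sonication will fix.

If the boiled samples are irreplaceable, you can try adding urea to 6 to 8 M at room temperature, but expect partial recovery at best and don't quantify from them. Writing "do not boil" on the tubes helps when you share a run.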